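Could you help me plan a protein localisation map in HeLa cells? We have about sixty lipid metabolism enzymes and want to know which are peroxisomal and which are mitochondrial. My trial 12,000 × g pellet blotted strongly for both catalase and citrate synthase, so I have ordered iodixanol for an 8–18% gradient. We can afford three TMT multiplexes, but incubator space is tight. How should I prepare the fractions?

A localisation profile arises as an organelle distributes its proteins across fractions. Organelles sharing one pellet can therefore still have distinct profiles. Pelleting rate scales as diameter² × (particle density − medium density), so mitochondria tend to sediment earlier, probably because they are larger. Your gradient sorts by density, may leave the two close together, and needs roughly fourfold more cells.

I would use finely stepped differential centrifugation. Homogenise gently in isotonic, detergent-free sucrose and clear at 200 × g. Collect nine pellets at increasing force, ending near 120,000 × g, and keep the supernatant. Quantify each replicate in one multiplex and normalise every protein's profile to sum to one.

Divide the mean Euclidean distance between your two marker sets by the mean distance within each. Ratios near one mean poor separation. Watch peroxisome/ER, ER/plasma membrane and lysosome/mitochondrion, the likeliest weak pairs, and include endosomal markers, which can track peroxisomes.

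Pilot this first. The advantage rests on one cell line, and laboratories' results are mixed: in mouse liver, pelleting followed by denser iodixanol separates your pair well.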